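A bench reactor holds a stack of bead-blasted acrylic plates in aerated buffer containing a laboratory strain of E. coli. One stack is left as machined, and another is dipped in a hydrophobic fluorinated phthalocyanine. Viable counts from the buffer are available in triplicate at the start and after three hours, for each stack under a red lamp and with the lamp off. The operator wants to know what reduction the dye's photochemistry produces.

Most people would first subtract the lit bare stack's loss from the lit coated stack's loss. To see what that yields, consider how cells disappear from the count.

A cell is counted only if it escapes capture by the surface, direct lamp damage and photosensitized killing. If these act independently, their survival fractions multiply. Defining L = log10(initial count / final count) turns that product into a sum.

Let B be the dark log loss with bare acrylic, C the dark log loss with the coating, H the damage from light or heat, and P the photosensitized effect. With roughness, packing, aeration, temperature and timing matched, the four conditions give:

- L(bare, dark) = B
- L(bare, lit) = B + H
- L(coated, dark) = C
- L(coated, lit) = C + H + P

The first attempt therefore gives:

L(coated, lit) − L(bare, lit) = P − (B − C).

This equals P only when both surfaces remove cells equally. But the coating replaces the surface that cells meet, and a hydrophobic fluorinated layer can bring C close to zero even when B is large. The answer then comes out too low by nearly all of B, or about 0.3 log if bare acrylic captures half the cells.

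Instead, cancel each surface's term using its own dark run. The coated pair differs by H + P, and the bare pair differs by H. Subtracting these differences leaves:

P = [L(coated, lit) − L(coated, dark)] − [L(bare, lit) − L(bare, dark)].

When C is negligible and the bare runs agree, P is essentially L(coated, lit). Report B separately.

Always measure C, because the evidence for reduced adhesion covers only one strain and coating in buffer. Liquid counts also cannot distinguish killing from attachment triggered by light. If that needs excluding, or C is substantial, recover and plate the attached cells and compare total survivors.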